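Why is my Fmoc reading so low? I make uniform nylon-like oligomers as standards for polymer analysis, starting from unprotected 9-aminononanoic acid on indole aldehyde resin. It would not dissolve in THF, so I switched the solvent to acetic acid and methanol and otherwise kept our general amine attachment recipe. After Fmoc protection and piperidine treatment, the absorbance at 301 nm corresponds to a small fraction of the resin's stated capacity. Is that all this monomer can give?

That absorbance comes from Fmoc released by amines that first condensed with resin aldehydes and were then reduced. Condensation produces water, so your reading partly reflects how well you dehydrated the mixture. With a 1 cm path, mmol/g = A × volume (mL) × dilution / (7.8 × resin mg).

If your recipe uses trimethyl orthoformate, as many do, replace it with lots of 3 Å molecular sieves. Odd as that seems in acid, you can hope for about triple the loading. Support for that estimate is narrow, so keep your old conditions as a control.

Per 150 mg of resin, predissolve 20 equivalents of monomer in 7.5 mL glacial acetic acid, then add 5 mL anhydrous methanol and 5 g beaded sieves. Shake everything for 18 hours at 37 °C. Decant the resin slurry so the sieves stay out of the reduction. Give it 30 equivalents of sodium cyanoborohydride in 2.5 mL methanol for 18 hours at room temperature. Work vented in a hood because of hydrogen and HCN, and keep the cyanide waste separate.

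Before Fmoc protection, flush out sieve dust with methanol, since its weight depresses your result.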